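**Study guide: what is in the blank?**

Artificial saliva is supposed to deliver an extract to oral cells without disturbing them. In monolayers, though, its salts-only version can drive up the inflammatory signal IL-8 by an unknown route. An irritating extract may then be hard to distinguish from its blank.

Unweathered crushed rock is supposed to supply the background for extractions of weathering products. It can release more than the weathered sample does, probably from freshly broken surfaces that leaching later wears away. Subtracting it makes new products seem scarce or absent.

In each case, the blank generates the very signal under study.

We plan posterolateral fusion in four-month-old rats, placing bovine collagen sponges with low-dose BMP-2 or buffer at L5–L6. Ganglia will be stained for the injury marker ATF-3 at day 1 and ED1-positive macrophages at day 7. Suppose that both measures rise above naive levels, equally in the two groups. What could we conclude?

This blank is also a substantial treatment, so its contribution disappears on subtraction. Match the parts:

- **The blank** is saliva, fresh rock, or sponge with buffer.
- **Its own signal** is IL-8, extractable material, or macrophages.
- **The underestimated effect** belongs to the extract, weathering, or the whole implant.

The tempting conclusion, that surgery caused everything, would give the operation too much weight. A buffer-soaked sponge can increase macrophages in ganglia and nerves that probably lie beyond its physical reach. ATF-3 offers no way to divide the blame, since it climbs just as high after surgery alone, when fewer macrophages gather.

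Report that macrophages increased in both implanted groups, with no detectable added effect of BMP-2. Name the soaked sponge as a likely contributor that this design cannot separate from surgery. To separate them, include identically operated rats without an implant, and compare day-7 ED1 counts per area in ganglion and nerve.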